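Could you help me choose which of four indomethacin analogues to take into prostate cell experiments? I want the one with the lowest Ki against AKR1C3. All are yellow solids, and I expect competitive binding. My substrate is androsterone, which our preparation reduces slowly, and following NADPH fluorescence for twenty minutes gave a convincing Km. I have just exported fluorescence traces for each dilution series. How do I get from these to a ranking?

Base the ranking on new IC50s measured from the steroid product, because each Ki inherits any error in its IC50.

Your analogues may dim NADPH as indomethacin does. With turnover this slow, enzyme-free blanks can then decline faster than inhibited reactions, however convincing the Km looked. Subtraction can yield activities below zero or far above 100%, scrambling your ranking. Separate NADPH standards for each dose would change the size of a negative rate but never its sign.

1. Verify that androsterone gives a single product, and find an incubation time over which it accumulates linearly.
2. Set up triplicates at pH 7.4 with 12 µM NADPH, 0.1–100 µM analogue and as little enzyme as gives quantifiable product. Include solvent-matched controls and inhibitor-containing blanks without enzyme.
3. Warm for three minutes at 37 °C, start with substrate just below Km, and stop at your chosen time with 200 µL cold acetonitrile.
4. Add methyltestosterone as internal standard and centrifuge. Mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
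5. Dry, then heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
6. Resolve substrate from product by GC-MS on a nonpolar column. Calibrate product/internal-standard area ratios against authentic product with 1/x weighting. Require signal-to-noise of at least 10 and product-free blanks.
7. Calculate v = [product]/time, express it as a percentage of the control rate, and fit activity = 100/[1 + ([I]/IC50)^h], where h is the slope factor.
8. If inhibition is competitive, use Ki = IC50/(1 + [S]/Km). State which readout supplied Km, since readouts can disagree. An IC50 near the enzyme concentration needs a tight-binding analysis instead.

The evidence for this problem comes from indomethacin itself with another substrate. To see whether your analogues share it, record fluorescence before stopping the reactions and compare the two rankings.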